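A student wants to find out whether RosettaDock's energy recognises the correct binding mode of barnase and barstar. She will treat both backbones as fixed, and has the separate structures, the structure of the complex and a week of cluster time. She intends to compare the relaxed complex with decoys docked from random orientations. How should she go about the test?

Random-start decoys can almost entirely miss false funnels deeper than the native one.

**Why does that bias her test?** The native starts inside its funnel, but competitors must be found, so a faulty energy can pass.

**What should she do before accepting a pass?** She should generate competitors with the whole ReplicaDock protocol and refine them exactly like the native. ZDOCK is a cheaper source that reveals slightly fewer funnels.

**What if the native still wins?** Both searches sometimes miss basins, so she should check that independent runs agree and then record a provisional pass.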